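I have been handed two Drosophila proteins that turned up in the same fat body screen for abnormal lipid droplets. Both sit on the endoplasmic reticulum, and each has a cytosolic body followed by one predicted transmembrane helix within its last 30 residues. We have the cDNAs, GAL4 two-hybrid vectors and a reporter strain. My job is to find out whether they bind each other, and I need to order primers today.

I will clone both proteins whole, through their native stop codons, with the GAL4 domains at the N-terminus. Nuclear reporters make it tempting to remove the helices, but anchored proteins can interact selectively in this assay, and trimming can erase the signal. Versions ending just before each helix will run alongside, giving intact, singly cut and doubly cut pairs in both orientations. Empty vectors and an unrelated tail-anchored ER protein will check specificity. The evidence is narrow and comes from plant proteins, so this comparison must tell me whether my fly pair needs its anchors.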